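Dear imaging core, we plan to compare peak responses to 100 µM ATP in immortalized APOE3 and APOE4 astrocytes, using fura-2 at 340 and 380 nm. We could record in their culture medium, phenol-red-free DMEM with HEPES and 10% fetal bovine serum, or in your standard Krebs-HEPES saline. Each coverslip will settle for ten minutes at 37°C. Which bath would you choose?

Most people would worry about phenol red adding background in culture medium, but yours has none.

The larger issue is that one option changes the cells' living conditions just before you test them. Cells react to what we do in setting up, and those reactions are easily read as normal physiology. Plant biologists meet this when the bacteria used to deliver a reporter into cotton also activate wound genes, confusing the regulation under study.

For you, the intervention would be taking serum away. In these lines, APOE3 peaks increase within 2-5 minutes until they match APOE4 peaks, probably in response to losing lipoproteins. Ten minutes in our saline would conceal a difference of about 2.5-fold and give you a false negative.

Choose the culture medium. After loading, wash two or three times in it and allow 20-30 minutes for de-esterification. Keep 10% serum from one lot in both perfusate and ATP solution, and subtract background at each wavelength. Use our saline only for a separate withdrawal condition.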